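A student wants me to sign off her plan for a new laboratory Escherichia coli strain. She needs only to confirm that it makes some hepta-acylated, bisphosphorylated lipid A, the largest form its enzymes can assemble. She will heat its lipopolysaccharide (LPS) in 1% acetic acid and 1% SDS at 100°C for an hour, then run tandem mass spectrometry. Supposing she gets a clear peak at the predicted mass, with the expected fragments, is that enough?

My first thought is that an unfamiliar strain might cleave poorly. That happens within Burkholderia pseudomallei, where one strain needs much stronger treatment than several others, and it could conceivably happen elsewhere. It would matter if she got little signal, wanted to call a species absent, or needed a representative profile to compare with other strains. Then I would want treated and untreated LPS on a silver-stained gel, followed by more acid, SDS and time if intact material remained.

Her claim, though, is only that one molecule is present. A clear peak with the right fragments would show that enough had been released to identify it. Any LPS left uncleaved could not undo that identification.

Could the acid have made the molecule? Hydrolysis can remove phosphate, aminoarabinose or acyl chains, turning a larger lipid A into a smaller one. Her target is the largest form this strain can build, so there is no bigger precursor to worry about.

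I'll approve the standard hour as written. If the peak and fragments appear, she can report the species as present.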